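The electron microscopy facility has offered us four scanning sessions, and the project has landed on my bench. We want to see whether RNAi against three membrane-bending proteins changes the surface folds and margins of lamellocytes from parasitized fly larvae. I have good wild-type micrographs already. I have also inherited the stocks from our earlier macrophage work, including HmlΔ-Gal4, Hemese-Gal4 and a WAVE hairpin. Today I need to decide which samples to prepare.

Better resolution cannot rescue a failed knockdown, so I should settle the genetics first. HmlΔ-Gal4 is silent in lamellocytes. Hemese-Gal4 misses about a fifth of circulating hemocytes and most of the lymph gland, and it hits plasmatocytes too. I could order atilla-Gal4, but it starts late.

Tep4-Gal4 is the one to get. This progenitor driver also runs in lamellocytes, where it is stronger than atilla-Gal4, and it leaves plasmatocyte protein intact. I will cross it to two hairpins per gene, plus luciferase and Cdc42 RNAi. The latter should give unmistakably stellate cells, whereas WAVE knockdown would leave normal outlines even when it worked.

I will split each third-instar bleed between two concanavalin A coverslips and allow an hour for spreading. One goes for scanning, with ruffles and outlines scored separately. The other gets antibodies against Atilla and, where available, the target. Depletion is unproven for my three proteins, so I want to see dim lamellocytes beside bright plasmatocytes before spending beam time. Should few lamellocytes appear, I will try a later driver.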